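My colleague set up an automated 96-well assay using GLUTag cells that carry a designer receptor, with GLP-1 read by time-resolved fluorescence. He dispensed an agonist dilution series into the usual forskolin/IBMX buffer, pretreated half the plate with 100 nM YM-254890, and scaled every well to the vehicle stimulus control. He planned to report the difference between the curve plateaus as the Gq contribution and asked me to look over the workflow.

The plateaus could separate even if this receptor never used Gq. YM-254890 lowers forskolin/IBMX-driven GLP-1 output from GLUTag cells on its own, including at his modest dose. Scaling to a shared vehicle control attributes that loss to the receptor, and neither a full dilution series nor a different reader removes it.

My main request is to replace the stimulus with 300 nM phorbol 12-myristate 13-acetate (PMA), since the inhibitor leaves that response intact. Rescaling the existing plate would not fully correct heavy suppression.

Each half of the new plate needs its own basal and PMA-only wells, and the layout should be repeated with receptor-free cells. He should verify blockade by calcium flux and check that the PMA-only wells agree between halves. Each point then becomes 100 × (agonist well / matching PMA-only wells − 1), using GLP-1 concentrations. A curve that flattens under inhibitor on independent runs supports Gq dependence. If PMA leaves no agonist effect to measure, he should try 50 mM KCl with the same checks, as it is less proven.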